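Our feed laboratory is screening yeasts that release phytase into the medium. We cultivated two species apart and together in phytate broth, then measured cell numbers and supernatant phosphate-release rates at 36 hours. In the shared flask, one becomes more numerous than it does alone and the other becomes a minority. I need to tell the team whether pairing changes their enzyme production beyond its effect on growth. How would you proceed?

Measure how phytase activity varies with final density for each yeast on its own. Cover the numbers reached both apart and together, and keep the initial phytate and 36-hour sampling unchanged. Fit V(n) = un/(K + n), in which activity approaches u and reaches half of u at density n = K. Evidence for this shape comes from few organisms, so see whether simple proportionality fits as well.

This matters because, on a saturating curve, per-cell scaling gives (K + n together)/(K + n apart) times the true contribution. Well above K, a yeast that doubles is credited with about twice its output, and one that halves with about half. Either error can pass for an interaction.

After verifying that rates add in combined supernatants, with dilution accounted for, sum the curves at the shared-flask counts to obtain P. Repeat at the separate-flask counts to obtain S. Check S against the two measured monoculture rates added together, and keep that total as a benchmark.

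Give your team P − S for population change and observed activity minus P for apparent production change. Include fitting and counting uncertainty, since an imperfect calibration can also resemble regulation.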